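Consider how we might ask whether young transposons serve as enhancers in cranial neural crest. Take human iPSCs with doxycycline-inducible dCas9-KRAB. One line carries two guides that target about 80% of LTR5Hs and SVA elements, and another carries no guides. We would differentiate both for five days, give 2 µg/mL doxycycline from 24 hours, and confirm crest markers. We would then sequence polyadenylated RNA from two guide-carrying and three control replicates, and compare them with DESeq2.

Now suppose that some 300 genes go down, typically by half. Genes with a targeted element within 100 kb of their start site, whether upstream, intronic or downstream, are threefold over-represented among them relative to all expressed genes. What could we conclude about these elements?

Your readout measures transcript abundance after KRAB is recruited to these elements. If recruitment had no local effect, line differences or altered differentiation could still lower 300 genes, but would hardly concentrate them threefold near targets. The enrichment therefore points to action in cis.

Could inert elements give that signal just by providing landing sites? Repressor in an intron might impede its host gene, but polymerase generally transcribes through local H3K9me3, and CRISPR interference weakens sharply away from start sites. Routine halving from deep within introns is unlikely, although individual cases may occur.

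Direct promoter silencing is more credible for elements within a few kilobases of a start site. These occupy little of your window but could contribute disproportionately. To erase the enrichment, direct effects would have to explain at least two thirds of the downregulated neighbours. You can check this in the same data by keeping only elements outside the gene and more than roughly 10 kb from its promoter. With inert landing sites, the enrichment should largely vanish.

I expect it to persist, and would conclude that a subset of these elements probably supports nearby gene expression in crest cells, consistent with enhancer activity. Not all 300 genes will be direct targets, and establishing any individual enhancer needs a deletion.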